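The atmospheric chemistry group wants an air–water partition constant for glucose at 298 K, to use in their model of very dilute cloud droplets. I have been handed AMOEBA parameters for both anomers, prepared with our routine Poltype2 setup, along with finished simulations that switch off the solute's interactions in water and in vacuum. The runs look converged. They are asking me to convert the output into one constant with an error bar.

The water-to-air concentration ratio is exp(−ΔG/RT), so each 1.4 kcal/mol of error in the hydration free energy costs a factor of ten. That sends me to the parameters first.

Routine AMOEBA preparation shrinks hydroxyl oxygen quadrupoles to 0.6 or 0.7, an adjustment tuned on small alcohols. Across glucose's five hydroxyls, the weakened hydrogen bonding leaves hydration roughly 4–6 kcal/mol less favorable than the customary reference. Converting these runs directly could make my constant a thousandfold or more too small, however well they converged.

I will compare the files with the unscaled multipoles. If 0.7 was applied, I will divide every component of the affected quadrupoles by 0.7, add no hydrogen scaling, and rerun in triplicate. From the switching-off free energies, ΔG is the vacuum electrostatic term minus the aqueous electrostatic and van der Waals terms. I will weight it 36% α and 64% β before converting.

My reply must explain that the reference itself is uncertain because glucose barely evaporates. It must also warn against reusing these parameters for drying droplets above about 0.5 mol/kg, since full quadrupoles worsen diffusion in concentrated solutions.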